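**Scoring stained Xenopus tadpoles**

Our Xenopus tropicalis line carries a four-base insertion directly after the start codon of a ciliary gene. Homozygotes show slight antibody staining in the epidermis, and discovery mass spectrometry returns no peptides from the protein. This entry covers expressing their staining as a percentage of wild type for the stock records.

1. Treat slight staining as possibly real, because these alleles can leave roughly 10% of normal protein despite missing peptides or many intervening out-of-frame ATGs. That approximate ceiling rests on one protein, so ours may differ.
2. Stain an independent, verified deletion lacking the transcript alongside both genotypes, because it reveals true background.
3. Record 100 × (mutant − null)/(wild type − null), using unsaturated means, because saturation distorts ratios.
4. Without a null, subtract a no-primary control and record "possible residual protein", because specificity remains untested.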